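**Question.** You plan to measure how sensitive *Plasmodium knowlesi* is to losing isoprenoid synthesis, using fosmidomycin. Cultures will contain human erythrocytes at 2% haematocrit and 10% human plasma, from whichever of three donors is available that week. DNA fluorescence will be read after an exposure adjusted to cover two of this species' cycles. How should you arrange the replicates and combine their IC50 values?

**Model answer.** The short cycle of *P. knowlesi* might seem to complicate timing, but the exposure already allows for it.

The harder problem is that one supply is blocked while only growth is recorded. If a second supply exists, it sustains growth and makes the first seem less necessary. Cell biologists meet this when they disable sorting at the Golgi and cargo still drains out through tubules, concealing the defect.

Here the second supply could be the plasma. Parasites that scavenge isoprenoid alcohols, called prenols, would appear too tolerant of blocked synthesis. Averaging would preserve that bias, and differences between donors would pass for weekly noise.

In *P. falciparum*, even 10% plasma provides enough lipid, probably geranylgeraniol, to blunt fosmidomycin, and delipidation lowers the IC50 roughly threefold. For *P. knowlesi* this is a suspicion, which the replicates should be arranged to test.

Split each donor's plasma, delipidate half and dialyse away the solvent. Supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Run each pair together, divide the whole-plasma IC50 by the delipidated one, and average the log ratios across donors. Include an arm with 5 µM geranylgeraniol, which should raise the IC50 if salvage operates. Report values by medium, since neither delipidated plasma nor lipid-rich albumin can be taken as salvage-free.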